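Magnetically labelled water keeps its label for seconds in cerebrospinal fluid. Yet the usual analysis of brain perfusion scans allows that fluid no signal. Its contribution is assigned mostly to adjacent grey matter, whose blood flow comes out too high.

NMR analysis of fat can similarly report a crystal form that is absent. Each form is allowed one decay shape, and the phantom form probably collects what another's shape cannot describe. Both models are rigid in one place and wrong in another.

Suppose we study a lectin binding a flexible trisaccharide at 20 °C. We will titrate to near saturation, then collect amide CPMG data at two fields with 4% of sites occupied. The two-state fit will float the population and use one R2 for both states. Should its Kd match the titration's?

Again a property is dictated to the model, leaving the fitted quantities to absorb any mismatch.

| Case | Imposed | Overlooked | Distorted |
|---|---|---|---|
| Brain | Silent fluid | Fluid signal | Blood flow |
| Fat | One shape per form | Probably varied decays | Crystal fractions |
| Lectin | Equal R2 | Possible exchange within the complex | Bound population |

With peptides, exchange among bound conformations can raise the bound R2, lowering the fitted population and inflating Kd about tenfold while |Δω| stays correct. For a sugar, an inflated Kd is only a suspicion.

To test it, look for binding-site peaks that remain weak near saturation, and compare the two Kd values. Then fix the population from the titration Kd and float the bound R2. If hidden exchange is responsible, this model should fit at least as well and place large R2 values at the weak peaks, in which case adopt it.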